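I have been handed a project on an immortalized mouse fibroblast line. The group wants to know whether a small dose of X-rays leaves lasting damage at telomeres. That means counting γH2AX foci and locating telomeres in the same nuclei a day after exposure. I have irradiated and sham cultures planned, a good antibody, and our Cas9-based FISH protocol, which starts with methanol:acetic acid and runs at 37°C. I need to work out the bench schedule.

The usual route would be to fix for FISH and add antibodies later, but the acid extracts histones. My sparse foci could nearly all vanish, and I would mistake that for repair.

Finished staining survives the acid, so I will stain first. I will fix in prechilled methanol for 5 minutes at −20°C, wash in PBS and block in 1% BSA. The primary goes on overnight at 4°C, and the fluorescent secondary for an hour at room temperature. Only then will I refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, wash three times in PBS and start FISH. I don't need formaldehyde, which would probably obstruct Cas9.

Counts should hold, but contrast and measured colocalization may drop, so I will set thresholds on fully processed slides and treat both groups identically.

Support is thin, comes from human lines and varies between labs. I will therefore compare methanol alone, acid first and acid last across several doses, looking for acid last to match methanol alone, and recount after FISH.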